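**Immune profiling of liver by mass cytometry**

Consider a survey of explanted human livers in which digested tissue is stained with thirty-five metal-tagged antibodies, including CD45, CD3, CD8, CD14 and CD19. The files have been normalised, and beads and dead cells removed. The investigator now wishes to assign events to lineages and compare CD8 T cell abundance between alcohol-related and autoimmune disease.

Such data arise from antibodies binding whatever protein a cell carries, including protein acquired elsewhere. Liver CD8 T cells, notably strong cytokine producers, can bear CD14 that apparently comes from myeloid cells. Removing CD14-positive events first therefore undercounts them by a donor-dependent amount, occasionally approaching half.

Instead, select singlets by DNA signal and event length, gate CD45-positive, CD19-negative, CD3-positive, CD8-positive cells, and examine CD14 last. Report the total and both subsets. Because laboratories find differing frequencies, measure the fraction in each liver and check for doublets, ideally by imaging an aliquot.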